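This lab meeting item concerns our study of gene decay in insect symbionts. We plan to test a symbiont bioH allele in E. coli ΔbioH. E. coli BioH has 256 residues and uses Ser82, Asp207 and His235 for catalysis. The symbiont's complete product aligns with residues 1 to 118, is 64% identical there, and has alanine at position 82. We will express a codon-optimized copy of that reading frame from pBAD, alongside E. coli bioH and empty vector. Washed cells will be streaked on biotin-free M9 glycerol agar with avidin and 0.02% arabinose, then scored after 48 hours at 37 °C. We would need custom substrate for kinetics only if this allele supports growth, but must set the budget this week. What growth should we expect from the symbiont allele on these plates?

The 64% identity suggests that this really is a bioH descendant, but activity depends on what the product retains. It ends at the equivalent of residue 118, so it lacks Asp207, His235 and much of the fold that forms the substrate pocket. It also has alanine in place of the Ser82 nucleophile. All three catalytic residues are therefore gone.

Could the missing portion be restored during expression? Some symbiont genes are rescued by transcriptional slippage or readthrough, but you are supplying only a codon-optimized copy of the short reading frame, so there is no downstream symbiont sequence to recover. The deletion host provides no BioH fragment to pair with it. Nor is overexpression likely to uncover residual activity, as it occasionally can with a point mutant, because there is no intact active site to work with.

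Could the cells grow anyway? E. coli needs very little biotin, but washing removes carried-over medium and avidin sequesters traces in the agar or released by neighboring streaks. Internal stores might allow a few divisions, and host esterases might provide a slight bypass, but both apply equally to the empty vector. Glycerol with 0.02% arabinose is suitable for induction, and your E. coli bioH control will show whether the plates support complementation.

You should expect no growth beyond the empty vector at 48 hours, at most a faint haze where the streak is heaviest, while E. coli bioH forms clear colonies. I am very confident of that. Run the plates as planned and leave the custom substrate out of the budget.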